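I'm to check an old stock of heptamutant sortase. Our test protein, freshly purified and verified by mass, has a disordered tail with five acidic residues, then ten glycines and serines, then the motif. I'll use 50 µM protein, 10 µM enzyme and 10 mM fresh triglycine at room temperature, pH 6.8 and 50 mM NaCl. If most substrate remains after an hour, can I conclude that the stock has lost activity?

A clipped substrate is the obvious alternative, but the verified mass shows that the motif is present. I am, however, judging an enzyme by one substrate, and unfavourable residues beside a recognition site can make a healthy enzyme look weak. Acidic runs can do that to sortase even in disordered tails, possibly by obstructing binding of the motif's leucine.

For that to mislead me, the run would have to abut the motif. Ours is ten glycines and serines away, and under these very conditions that arrangement goes to completion within 30 minutes. The ordinary reading therefore holds. I'll run the assay as written and calculate conversion from the intact mass peaks. If most substrate survives the hour, I'll mark the stock as underactive and replace it.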